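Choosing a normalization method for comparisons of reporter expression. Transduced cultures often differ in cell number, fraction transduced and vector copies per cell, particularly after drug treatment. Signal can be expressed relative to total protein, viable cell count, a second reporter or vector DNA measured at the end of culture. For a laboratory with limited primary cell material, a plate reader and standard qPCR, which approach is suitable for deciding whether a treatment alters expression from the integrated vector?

Use reporter signal per viable cell, divided by vector copies per cell from the same harvest. This gives expression per vector copy, accounting for both cell number and gene dose. Report the two components as well, because a drug that selects against high expressers can change the ratio without regulating the vector.

1. Transduce one pool per donor, ideally at about one copy per cell or less, and split it for treatment. Wait seven to ten days before treating so that unintegrated vector and residual plasmid don't inflate the qPCR.
2. Keep a baseline sample, then run vehicle and drug in triplicate in at least three donors. A 24 to 48 hour exposure limits selection.
3. At harvest, count viable cells and divide each well, using roughly 20,000 to 50,000 cells for the reporter and 100,000 for DNA. Wash first, remove dead cells if abundant, and confirm that the signal is in the linear range.
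4. Measure a vector target such as psi or WPRE against a reference gene such as RPP30 or ALB, with standard curves. Copies per diploid cell equal twice the vector-to-reference ratio.
5. Compare drug with vehicle within each donor on log-transformed values. Lower signal with stable copy number supports reduced expression, while both falling suggests loss of transduced cells. Differences below about 1.5-fold in copy number are hard to resolve by qPCR.

If the drug must be present during transduction, measure signal and integrated copies around day 3, using Alu-LTR qPCR to exclude unintegrated DNA. In dividing primary T cells, cells expressing an HIV reporter virus may be outgrown while silent proviruses persist, so late DNA can hide reduced integration by a drug that also silences. To check your vector, repeat the qPCR around day 7. If the fraction of copies retained differs between drug and vehicle, use the early values.

Viable count alone is adequate for short treatments of a single pool once copy number is shown to be stable. Total protein is a fallback, but it shifts with cell size and activation and ignores the fraction transduced. A second reporter on the same vector helps test promoter specificity, although it may respond to the drug too.

Add the drug to control lysate once to check for direct assay interference, which is common with luciferase. Confirm important effects by RT-qPCR of reporter RNA, with a no-RT control.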